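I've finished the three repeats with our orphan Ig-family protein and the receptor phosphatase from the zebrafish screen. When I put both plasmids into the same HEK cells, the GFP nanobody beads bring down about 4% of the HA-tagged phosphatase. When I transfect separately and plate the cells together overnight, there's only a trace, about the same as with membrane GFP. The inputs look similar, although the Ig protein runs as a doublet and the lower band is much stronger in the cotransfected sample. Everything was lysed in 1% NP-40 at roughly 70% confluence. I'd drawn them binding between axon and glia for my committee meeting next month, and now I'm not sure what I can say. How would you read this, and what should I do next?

I'd read this as association within the same cell, with no evidence yet for binding between cells. A trace matching membrane GFP is background, but it doesn't exclude your model, because contacts are limited at 70% confluence and weak ectodomain interactions often fall apart in detergent.

The doublet makes me cautious about the 4% too. The lower band is probably immature protein in the ER, so the pair could be associating there through overexpression.

I'd do these in order:

- Treat lysate with Endo H and PNGase F. An Endo H-sensitive lower band indicates immature protein. Then pull down through HA to see which form associates, since recovery of the mature band favours a real surface complex.
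- Confirm that both proteins reach the surface by biotinylation, and repeat the cotransfection with about fivefold less DNA, including a mix of separate lysates as a control.
- Repeat the co-culture at confluence, adding a mix of cells expressing both the Ig protein and Myc-tagged phosphatase with HA-phosphatase cells. The Ig protein might need phosphatase in its own membrane to capture a neighbour's copy, especially if they share cells in the fish. Only HA recovery above membrane GFP and mixed-lysate controls indicates trans association.
- Test trans binding by rotating differently coloured populations together for an hour with calcium, alongside a known adhesive pair. Also image confluent co-cultures for enrichment at mixed contacts.

If those contact assays are negative, clustered ectodomain-Fc staining is a more sensitive fallback.

For the committee, you can say that the proteins co-immunoprecipitate when coexpressed and that trans binding was not detected under these conditions. Draw both arrangements as hypotheses, and check zebrafish single-cell data for coexpression in neurons or glia.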